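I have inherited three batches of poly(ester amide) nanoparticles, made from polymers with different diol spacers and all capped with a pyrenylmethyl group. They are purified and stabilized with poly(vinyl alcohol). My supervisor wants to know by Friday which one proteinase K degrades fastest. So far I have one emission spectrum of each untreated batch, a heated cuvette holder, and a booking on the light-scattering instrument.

My first thought was to watch I_III/I_I drop as pyrene escapes into water. But these particles already look water-like to the label, at around 0.6, and hydrolysis should push the ratio up by about a tenth. That expectation rests on only a few polymers, so I will check each batch with 2 mM NaOH for 24 hours at 37 °C.

Could I get by with one overnight reading? No, because the ratio can crest and partly subside, making a fast batch resemble one that has barely begun. I need whole curves.

I will use about 6.5 µg/mL particles and 167 µg/mL enzyme, excite at 339 nm, and take R = I(387)/I(376), always at 37 °C. After recording the intact baseline and checking that enzyme addition causes no instant jump, I will read every few minutes, then regularly until R settles. I will plot R(t) − R(0) beside enzyme-free controls, and the earliest maximum will identify the fastest batch.

Scattering counts at fixed settings will be my cross-check. I should expect particles to remain at the maximum, and I won't quote percentages degraded from R.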